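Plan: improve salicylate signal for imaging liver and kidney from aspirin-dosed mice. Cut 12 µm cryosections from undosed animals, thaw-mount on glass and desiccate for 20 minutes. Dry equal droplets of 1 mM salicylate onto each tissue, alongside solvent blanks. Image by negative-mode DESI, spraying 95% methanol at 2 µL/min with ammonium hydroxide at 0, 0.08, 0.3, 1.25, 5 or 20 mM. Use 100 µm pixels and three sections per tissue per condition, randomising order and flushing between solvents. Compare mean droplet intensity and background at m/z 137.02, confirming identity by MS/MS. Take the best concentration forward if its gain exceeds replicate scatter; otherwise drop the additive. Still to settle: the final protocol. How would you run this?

Salicylic acid has a pKa near 3 and is already ionised in tissue, so ammonia may offer little through deprotonation alone. It could still alter extraction or competition from other ions, which makes your broad titration with a zero reasonable. Randomising and flushing address drift and carryover. Endogenous hydroxybenzoates share the mass at m/z 137.02 and can give the same main fragment, but your blank spots on undosed tissue measure that background. The pixel size is fine for averaging across droplets.

What I question is whether a dried droplet behaves like drug delivered through the circulation. Spotting works well on inert surfaces, where all the analyte is accessible to the spray. In a dosed animal, salicylate lies throughout the section among proteins, salts and lipids, and DESI must extract it before ionising it. A 1 mM spot may leave a concentrated, readily dissolved surface deposit. Some will soak into a 12 µm section, and salicylate's solubility in methanol narrows the difference, but the droplet can also redistribute the salts and lipids that suppress its signal.

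This would be harmless if it scaled every condition equally. However, ammonia could change both the release of bound salicylate and the extraction of competing lipids. The spots might therefore show no gain when real tissue would benefit, or favour a concentration that performs worse in dosed organs. Tight replicate scatter would expose neither error.

I'd keep the screen with one change: make the final decision on adjacent liver and kidney sections from an aspirin-dosed mouse. Compare no additive with the two best ammonia concentrations, even if neither beat zero on the spots, using matched anatomical regions and your undosed sections for background. Keep ammonia only if the gain holds there. The rankings may well agree, but I'm moderately confident the risk of a mismatch justifies those few extra sections.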